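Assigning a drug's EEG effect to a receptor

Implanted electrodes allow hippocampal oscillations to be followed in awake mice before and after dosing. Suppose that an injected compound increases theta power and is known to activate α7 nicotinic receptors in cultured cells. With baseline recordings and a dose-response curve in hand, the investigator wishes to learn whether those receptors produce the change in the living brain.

An antagonist experiment can exclude a receptor only if the antagonist occupies most of that receptor population. The customary choice, systemic methyllycaconitine, may occupy only about 16% of mouse brain α7 sites at 10 mg/kg. Competitive blockade of a fraction f multiplies the necessary agonist concentration by 1/(1 − f), here a mere 1.2. Theta could therefore rise as usual even if the response depended wholly on α7.

The blocker should instead be selected by its occupancy in brain. NS-6740, which desensitizes α7 with little channel opening, can approach 98% at 10 mg/kg subcutaneously, implying about a 50-fold shift. Because these estimates have limited support and laboratories report mixed outcomes, investigators should confirm them locally. Dose unimplanted mice on the recording schedule, measure specific α7 radioligand binding in forebrain, divide by the vehicle value, and subtract from one.

Then record responses to a modest, dependable compound dose with and without the blocker. Establish that the blocker leaves baseline theta unchanged and suppresses a known α7 agonist's response.

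Successful blockade by methyllycaconitine remains informative, and its poor penetration is irrelevant in slices or with direct brain infusion.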